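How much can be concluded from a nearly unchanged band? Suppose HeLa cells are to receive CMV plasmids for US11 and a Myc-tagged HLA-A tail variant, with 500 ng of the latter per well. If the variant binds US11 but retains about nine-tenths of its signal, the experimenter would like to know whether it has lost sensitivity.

Let S be the amount made and C the most the pathway can remove over the same period. The fraction removed cannot exceed C/S, so a large S can make even a sensitive, bound substrate look stable. CMV-driven class I can behave this way, although whether US11 or cellular machinery sets the limit is unknown.

Reducing S raises that ceiling either way. Test 500, 100 and 25 ng, with and without fixed US11, adding promoterless filler and a wild-type control. Increasing fractional loss indicates masking. Defer judgment until you have chased the variant at its lowest reliably measurable level.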